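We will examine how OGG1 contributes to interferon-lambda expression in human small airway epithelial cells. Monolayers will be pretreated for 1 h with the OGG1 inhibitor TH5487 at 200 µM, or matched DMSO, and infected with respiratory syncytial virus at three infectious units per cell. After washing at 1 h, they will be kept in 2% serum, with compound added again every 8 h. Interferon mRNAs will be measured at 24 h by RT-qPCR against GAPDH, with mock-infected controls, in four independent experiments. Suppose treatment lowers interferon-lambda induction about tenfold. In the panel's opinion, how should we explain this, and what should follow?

Let's imagine we conclude that OGG1 drives interferon-lambda, and it later proves wrong despite clean controls. Where would we have slipped? DMSO covers the solvent, mock infection covers baseline expression, and GAPDH covers RNA input. None tells us whether the treated cells could still support infection and mount a response.

That takes us back to the dose. TH5487 is normally used on cells at about 5 to 10 µM, which already engages OGG1. We are applying 200 µM, some twenty to forty times more, and adding it again every eight hours, with only 2% serum to bind it. This hydrophobic compound is likely to precipitate at that level, and it will accumulate if we add it without changing the medium. At the usual dose, nonspecific effects would be a modest caveat. Here we should expect off-target activity and cell injury.

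Could that give a tenfold drop? It easily could. Interferon induction needs viral RNA synthesis, mitochondrial signalling through MAVS and fresh transcription. Injured cells can fail at any of these while retaining their abundant GAPDH message, and detached cells simply vanish from the measurement. The compound is also present during entry, so we might just have less infection and therefore less stimulus. A real OGG1 contribution remains plausible, but it would look the same in this assay.

We would therefore read the drop as most likely reflecting toxicity or other off-target effects, and would not attribute it to OGG1. We should repeat with roughly 1 to 10 µM, replacing the medium at each dose and checking precipitation, viability, cell number and viral RNA. A poly(I:C) challenge would test induction independently of replication. We should then deplete or knock out OGG1 and rescue it. If interferon-lambda falls in healthy, equally infected cells, and the drug adds nothing once OGG1 is gone, we can assign OGG1 a role.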